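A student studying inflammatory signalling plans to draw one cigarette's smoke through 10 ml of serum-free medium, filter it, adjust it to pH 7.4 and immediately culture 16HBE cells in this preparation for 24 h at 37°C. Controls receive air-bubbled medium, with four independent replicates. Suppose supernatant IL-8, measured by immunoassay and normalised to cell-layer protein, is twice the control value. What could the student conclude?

Consider what the cells meet when the medium goes on. One cigarette in 10 ml is a strength normally treated as a stock and diluted, often to roughly 1–20%. Here they receive it neat and fresh, with no serum proteins to absorb reactive compounds. Filtering and correcting the pH leave acrolein, other aldehydes and soluble oxidants behind.

Within minutes, these begin consuming glutathione and modifying proteins. At a tolerable dose, a cell would activate stress signalling and make IL-8 over the following hours. At this dose, it is more likely to lose mitochondrial function and protein synthesis, round up, and then detach or rupture. The exact severity depends on the cigarette and bubbling method, but I would expect substantial death by 24 hours.

That affects both halves of the measurement. The supernatant retains IL-8 secreted early or released by damaged cells, while the protein assay counts only what remains attached at the end. Losing half the layer would double the ratio with no rise in IL-8 at all. Losing 80% would double it even if IL-8 fell to 40% of control. Losses of that size are plausible here, and probably matter more than leakage, since these cells store little IL-8. The air-bubbled controls share the serum withdrawal and handling, but not the toxicity.

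The student could conclude only that IL-8 per unit of remaining protein doubled, most likely in a badly injured culture. That would not establish increased secretion or a specific inflammatory response. They should first run a dilution series, say 1, 2.5, 5, 10 and 20%, with viable cell counts and LDH release, checking that the extract does not interfere with the LDH assay. They should then use doses retaining roughly 90% of control viable cells and report raw IL-8 and protein separately. A rise in IL-8 there, ideally with increased IL-8 mRNA at a few hours, would support signalling.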